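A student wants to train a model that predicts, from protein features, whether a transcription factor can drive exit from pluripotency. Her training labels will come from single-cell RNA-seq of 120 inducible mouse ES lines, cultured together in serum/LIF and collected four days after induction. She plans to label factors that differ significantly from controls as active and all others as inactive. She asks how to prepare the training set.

**1. Can these labels be trusted?**

The inactive labels cannot. Potent factors transform expression within 12–24 hours, and their cells subsequently divide more slowly and die more often. A deficit of one doubling per day leaves about a sixteenth of their relative representation by day 4. Strong drivers may miss significance for lack of cells, teaching the model that they do nothing.

**2. Which data should supply the labels?**

She should repeat the induction and collect at about 24 hours. After excluding the screened factors' own genes, she computes about 50 principal components and standardizes each cell's distance from the control centroid against the controls' distances. A Mann–Whitney test against controls at adjusted P < 0.01 identifies hits, and she confirms that pluripotency genes fall. Later data can add slow factors but should never cancel early hits.

**3. How should she treat factors with few cells?**

She should leave them unlabeled until retested individually. Support for this timing is limited, so she should also follow markers, counts, and death in known strong and weak lines at 12, 24, 48, and 72 hours.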